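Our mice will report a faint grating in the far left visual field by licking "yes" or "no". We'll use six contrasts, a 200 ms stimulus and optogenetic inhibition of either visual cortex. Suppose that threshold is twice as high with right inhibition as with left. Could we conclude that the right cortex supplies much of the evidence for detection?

That reading needs your intervention to have a single consequence. When one component supports several functions, disabling it overstates the one you had in mind. In yeast, a mutation intended to block a replication complex's ATP breakdown also weakens its DNA binding, exaggerating the need for breakdown.

Your inhibition might shift willingness to answer "yes" as well as vision. In whisker tasks, contralateral silencing can lower that willingness and ipsilateral silencing raise it, probably through imbalance downstream. Both would widen your gap.

The evidence is mixed, and vision may differ, so check before concluding. Compare right, left and simultaneous bilateral inhibition with laser-off trials, matching light per site and including zero contrast. Imbalance should produce opposite false-alarm shifts that cancel bilaterally. Once bias cancels, base your claim on the remaining loss of d′.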